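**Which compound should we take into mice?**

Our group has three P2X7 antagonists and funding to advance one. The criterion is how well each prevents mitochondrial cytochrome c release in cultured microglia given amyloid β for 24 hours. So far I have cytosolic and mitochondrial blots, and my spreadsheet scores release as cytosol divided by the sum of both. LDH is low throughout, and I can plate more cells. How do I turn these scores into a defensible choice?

**Best answer**

Rescore each compound by how much cytochrome c the mitochondria lose relative to cells given that compound without amyloid. Your ratio counts only what stays in the cell. Microglia appear to export released cytochrome c in microvesicles, and loading seems to depend on P2X7. A good antagonist could thus reduce release while trapping more in the cytosol, making it look useless. Low LDH does not rule this out.

1. Run vehicle and each antagonist with and without amyloid, saving every well's medium.
2. Centrifuge the medium at 800 × g for 10 minutes at 4°C. Combine that pellet with the adherent cells.
3. Centrifuge the supernatant at 10,000 × g, starting with 30 minutes, to obtain vesicles (V).
4. Lyse them and add a fixed loading standard, such as 1 µg of carbonic anhydrase.
5. Count the cells and separate mitochondria (M) from cytosol (C), with digitonin titrated for each line you use.
6. Blot known cell equivalents of all three for cytochrome c. Total vesicle protein cannot tell you about cargo.
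7. Divide M by a treatment-stable marker, such as VDAC, to get m. Calculate **L = 100 × (1 − m_amyloid/m_no amyloid)** for each arm.
8. Report L(vehicle) − L(compound) in percentage points, with confidence intervals across independent experiments, and show C and V beside it. The largest reliable reduction identifies your candidate.

Before committing animals, see whether gains in C and V explain the fall in M, since degradation or reduced synthesis also lowers it. If the total holds, the amyloid-induced change in (C + V)/(M + C + V) should give the same order. Otherwise, assay the remaining medium and label L as net depletion.

Support for export is narrow and lacks a full mass balance, so probe V for mitochondrial markers in case it contains mitochondria or apoptotic bodies. If extracellular cytochrome c is negligible in every arm, your original ratio is adequate.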